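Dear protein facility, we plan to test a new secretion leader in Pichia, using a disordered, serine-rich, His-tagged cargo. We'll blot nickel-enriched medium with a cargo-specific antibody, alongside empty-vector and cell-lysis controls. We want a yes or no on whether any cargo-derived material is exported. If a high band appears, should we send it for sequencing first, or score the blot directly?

Thanks for asking. A band of plausible size can have more than one identity, much as an oligonucleotide's albumin-sized peak in plasma can persist without albumin, possibly because a similarly sized protein carries it. With cargo like yours, O-glycosylation can make a proteolytic fragment run above the intact mass. Nickel may also collect pieces that have lost the tag, probably through native histidines.

That may well happen in your cultures, but it misleads only when the conclusion depends on the chain being complete or tagged. You are asking whether any cargo gets out, and an exported fragment answers that just as a whole molecule does. Sequencing would give you the same yes either way. Score the blot directly, and count a band as export if it is absent from the empty-vector lane and the lysis control is clean.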